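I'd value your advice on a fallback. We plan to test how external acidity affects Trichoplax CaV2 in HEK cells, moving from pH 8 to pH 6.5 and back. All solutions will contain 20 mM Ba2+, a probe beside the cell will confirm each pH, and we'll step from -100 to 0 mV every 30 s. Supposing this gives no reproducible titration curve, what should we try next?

Incomplete solution exchange would be the usual suspect, but your probe covers that. Consider instead that the same test pulse serves as your yardstick throughout. A yardstick that changes each time it's used will give different answers for the same condition, depending on how many readings have gone before.

In your run, the acidic solutions come after more pulses than the alkaline ones, and the return comes last of all. A declining current would exaggerate proton inhibition and make it seem partly irreversible. Cells given different numbers of pulses would disagree.

Trichoplax CaV2 shows just such a decline in Ba2+ without any pH change, enough to corrupt a current-voltage curve. Its origin is unknown, and slowing down won't rescue you, since it persists with 60 s rests at -100 mV.

What stops it is 50 ms at -200 mV immediately before every test step, and I'd include that from the first cell. Keep your 30 s interval and establish a flat baseline. Because the fix isn't established across your pH range, also check that repeated prepulsed steps give steady peaks and leak at both extremes.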